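Biologists use the logrank test to detect differences in survival. In worms kept warm, though, diet chiefly affects early deaths. Because the test pools the whole lifespan, later deaths can swamp a real advantage in youth.

Microbiologists meet similar trouble when they measure all the bacterial film in a well at once. A thick ring at the surface can obscure a strong response on the bottom. Either way, something concentrated comes out looking weak.

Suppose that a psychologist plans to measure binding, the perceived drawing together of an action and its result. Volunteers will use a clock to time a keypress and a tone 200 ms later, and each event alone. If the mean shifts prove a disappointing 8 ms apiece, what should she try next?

Her figures also pool observations, so their smallness could conceal something large and rare. People sometimes report the wrong event. Those trials correspond to the early deaths or the bottom film, and just 4% would yield her 8 ms. Recruiting more volunteers could merely make an artefact convincing.

Averages cannot show whether perception changed, so she should turn to individual trials. As mistakes aren't visibly separate like a ring, she must fit competing models to each person's complete reports: no change from baseline, occasional false reports, and causal inference, in which seemingly connected events are perceptually combined. She should compare them by AIC, a score that penalises complexity, and present results with and without people favouring false reports.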